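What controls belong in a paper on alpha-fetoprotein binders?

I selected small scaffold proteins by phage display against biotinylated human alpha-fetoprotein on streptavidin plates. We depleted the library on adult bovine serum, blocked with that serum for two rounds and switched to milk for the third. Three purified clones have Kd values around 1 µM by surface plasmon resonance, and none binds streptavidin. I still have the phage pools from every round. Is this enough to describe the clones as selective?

You need to titrate them against bovine serum albumin first. Albumin belongs to the same structural family as alpha-fetoprotein and was abundant in your blocker. Depleting on serum and panning in it do not ensure that albumin binders are gone. A clone could bind albumin as tightly as your target and still ignore streptavidin.

1. List the proteins in both blockers and identify target relatives by fold as well as sequence. Besides albumin, consider vitamin D-binding protein and afamin. Milk also contains some albumin.
2. Run each saved pool in a phage ELISA on target-coated and blocker-only wells. High blocker signal may reflect cross-reactive clones and makes the next step more urgent.
3. Put purified bovine albumin first on the panel, and record its preparation, including whether it is fatty-acid-free.
4. Keep streptavidin as an unrelated protein encountered during selection. If there is room, add an unrelated acidic protein, such as ovalbumin, as a charge match.
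5. Titrate each clone over albumin and target in twofold steps from about 0.08 to 10 µM, going lower if responses saturate. Test unrelated controls at 10 µM.
6. Run the unselected parent scaffold over the same panel to see whether binding was acquired.
7. Report Kd(albumin)/Kd(alpha-fetoprotein) for each clone, with the same orientation and fitting model. A ratio near one means no discrimination. Mark any Kd above your highest concentration as approximate.

Albumin binding with negative unrelated controls and a negative parent suggests a shared epitope. Binding to unrelated proteins suggests stickiness. If your clones form oligomers and the chip is densely coated, report the affinities as apparent, because reversing the assay may change them.

If selectivity is inadequate, consider an albumin-free blocker and counter-selection with purified albumin, then measure again. There is too little evidence to predict how often depletion fails, so your clones may well pass. Before using them on patient serum, test human albumin too.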